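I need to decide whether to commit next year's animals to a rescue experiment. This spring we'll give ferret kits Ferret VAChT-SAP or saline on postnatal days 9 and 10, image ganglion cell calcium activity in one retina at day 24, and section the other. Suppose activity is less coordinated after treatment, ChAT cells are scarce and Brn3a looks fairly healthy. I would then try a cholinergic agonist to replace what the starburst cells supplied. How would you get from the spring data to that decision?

The usual approach is to take missing ChAT cells, surviving ganglion cells and a selective antibody as proof of a clean lesion, but none of those checks examines horizontal cells. In central ferret retina, your treatment removes about 90% of them, a loss as severe as that of starburst cells. The retina also thins, although roughly three quarters of ganglion cells remain. Your rescue would therefore rest on a cause you haven't isolated.

Build these steps into the spring work.

1. Fix treated and saline retinae in 4% paraformaldehyde for 10 minutes, immerse them in 30% sucrose and cut 18 μm cryosections.
2. Block for 4 hours in 10% donkey serum with 0.3% Triton X-100.
3. Incubate sections overnight at 4°C with antibodies to ChAT (1:50), Brn3a (1:50), recoverin (1:1,000), calbindin (1:1,000) or calretinin (1:500). The last two matter most, because they expose the loss the others miss.
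4. Wash, apply secondaries at 1:200 for 2 hours, wash again and mount with DAPI.
5. In four to six sections per retina, count each class in two 1-mm fields, 500 μm either side of the optic nerve head. Recognize horizontal cells by their place at the outer edge of the inner nuclear layer, since both markers label other neurons too.
6. Measure retinal thickness and compare all values with the saline group.

Expect both starburst and horizontal cells to be badly depleted. The counts won't say which loss disturbs coordination. The first thing to try for that is an independent, more selective manipulation, though better targeting would not spare horizontal cells if they die as a consequence of starburst loss, which is unsettled.

Write up the imaging as the effect of a treatment that broadly disrupts retinal circuitry. Defer the agonist study, and put next year's first animals toward piloting the more selective manipulation.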